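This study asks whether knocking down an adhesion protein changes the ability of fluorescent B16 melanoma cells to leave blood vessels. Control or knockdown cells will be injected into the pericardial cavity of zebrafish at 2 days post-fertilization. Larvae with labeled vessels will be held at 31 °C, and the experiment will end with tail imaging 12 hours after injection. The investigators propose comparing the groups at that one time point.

We will use the single endpoint as proposed. Daily imaging and a second injection site are needed when growth is inferred from yolk grafts over several days. Such grafts may increase, stagnate, or regress regardless of how the cells perform elsewhere. B16 can rise for three days and then fall at 5 to 6 days post-fertilization, a loss that dexamethasone prevents and that may be immune. Our grafts are pericardial and are scored at about 2.5 days post-fertilization, before substantial division and well before that fall.

For each larva, an analyst blinded to group will divide extravasated tumor area by total tumor area in the tail. Larvae with no tumor signal in the tail have no defined ratio and will be counted separately by group. We will report the difference in mean fraction with a 95% confidence interval, treating the larva as the unit and injection session as a block.

No peak analysis or dexamethasone arm is required. Longer-term behavior varies between laboratories, so any later growth study would need its own pilot.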